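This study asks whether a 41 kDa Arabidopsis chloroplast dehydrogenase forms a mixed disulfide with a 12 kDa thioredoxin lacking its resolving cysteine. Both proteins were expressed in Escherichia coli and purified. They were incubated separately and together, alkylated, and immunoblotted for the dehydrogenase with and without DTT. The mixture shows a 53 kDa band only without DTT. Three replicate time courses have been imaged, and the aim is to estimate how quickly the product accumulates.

Band assignment comes first. In extracts of green tissue, a signal near 53 kDa confined to nonreducing lanes would be suspect, because the abundant Rubisco large subunit runs there and can give more background when unreduced. These reactions contain purified proteins made in E. coli, so Rubisco is absent. The band will be read in the ordinary way, as the expected mixed disulfide, and no Rubisco controls are needed.

The analysis will proceed as follows:

1. We will confirm from the single-protein lanes that the product requires both components, and from the DTT lanes that reduction restores the monomer.
2. We will measure both bands in unsaturated images and subtract local background.
3. We will calculate the linked fraction as the 53 kDa signal divided by the sum of the 41 and 53 kDa signals. This is an apparent fraction, since transfer and antibody recognition may differ between forms.
4. We will plot that fraction against time, estimate each replicate's initial slope, and report the mean and standard deviation.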